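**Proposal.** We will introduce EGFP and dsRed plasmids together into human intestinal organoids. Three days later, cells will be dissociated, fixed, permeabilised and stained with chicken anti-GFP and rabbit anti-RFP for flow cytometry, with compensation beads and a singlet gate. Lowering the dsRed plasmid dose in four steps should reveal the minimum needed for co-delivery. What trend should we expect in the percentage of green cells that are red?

**Review.** True co-delivery should fall, but the measurement may not follow. You are reducing one target while holding another constant, and a probe that responds to both acquires a floor set by the constant one. Should the anti-RFP bind EGFP, your curve would stay too high, possibly near 100%, and you would choose too little plasmid.

Some rabbit anti-RFP antibodies recognise EGFP, making EGFP-only cells double-positive. The evidence comes from cortical cultures and is thin, so treat this as a possibility in your cytometry. Beads correct spectral spill and cannot test it.

Add EGFP-only and dsRed-only organoids, stained with the entire panel. The EGFP-only cells should stay red-negative as green intensity rises. If they become red only when anti-RFP is included, replace it. Set the gate from controls that separate cleanly before interpreting any double-positive percentage.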